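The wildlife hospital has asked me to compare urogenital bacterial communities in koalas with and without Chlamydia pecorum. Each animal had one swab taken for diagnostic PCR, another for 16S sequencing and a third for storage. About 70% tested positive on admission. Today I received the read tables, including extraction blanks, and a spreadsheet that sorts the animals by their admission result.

I should search the PCR-negative koalas for C. pecorum reads and retest any that have them before accepting the groups. Dismissing such reads because PCR is more sensitive would overlook that the assays received different swabs. A light infection can reach one and miss the other.

For prevalence p, clinical sensitivity Se and specificity Sp, the infected proportion of negatives is p(1−Se)/[p(1−Se)+(1−p)Sp]. Assuming almost no false positives and 90–95% sensitivity, I get roughly 10–20%. That many infected controls could blur a real difference.

Once I know my database recognizes the species, I will flag the animals, extract their stored swabs separately and run specific qPCR in replicate. I cannot borrow a confirmation rate from human chlamydia, where the evidence is itself slim. I will therefore include blanks and koalas negative on both assays, and distrust the confirmation if those amplify about as often. I will also inspect sequencing blanks and neighboring wells.

Confirmed animals become cases, and I will report results under both labelings. PCR-positive animals remain cases even without reads.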